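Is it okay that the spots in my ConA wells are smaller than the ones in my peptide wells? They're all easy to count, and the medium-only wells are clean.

Yes, that's fine. ConA is there to show that the cells can secrete cytokine and that the detection steps worked, and plenty of countable spots alongside clean medium wells tells you both.

Spot size reflects how much cytokine each cell releases and over what period. ConA activates a broad mix of T cells, many of which secrete only a little, whereas peptide recalls primed effector or memory cells that often secrete a lot. Smaller spots with the mitogen are therefore unsurprising, and there's no need to repeat the plate or change the ConA concentration.

When you count, set the minimum spot size using the peptide and medium wells, and keep those settings across all the samples you're comparing. If the reader then misses some small ConA spots, it won't matter, since that control only needs to be clearly positive. Subtract the medium background and report your peptide responses as spots per million cells.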